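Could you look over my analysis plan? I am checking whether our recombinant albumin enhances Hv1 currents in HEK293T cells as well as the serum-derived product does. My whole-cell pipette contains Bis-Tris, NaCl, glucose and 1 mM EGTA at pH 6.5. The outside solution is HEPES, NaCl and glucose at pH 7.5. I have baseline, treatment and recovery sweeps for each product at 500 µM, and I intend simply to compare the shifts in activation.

Calling these responses masked by EGTA would confuse the two sides of the membrane. That trouble arises with extracellular chelator, which pushes Hv1 toward opening and can leave albumin nothing to add. Your EGTA is inside the pipette, and albumin meets the channel in a solution without it. Go ahead with your comparison.

For each sweep, divide the late current by the driving force, V − Vrev, using the measured reversal potential. Leave out voltages very near reversal, where the division magnifies noise. Fit a Boltzmann function to each conductance curve, then subtract the cell's baseline half-activation voltage from its value during treatment.

Verify that both albumin solutions matched the bath pH and that the recovery sweeps return toward baseline. Treating cells as replicates, report the mean shift for each product and a confidence interval for their difference. Decide beforehand how large a difference would matter to you. If the whole interval falls within that margin, the products perform comparably at this concentration.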